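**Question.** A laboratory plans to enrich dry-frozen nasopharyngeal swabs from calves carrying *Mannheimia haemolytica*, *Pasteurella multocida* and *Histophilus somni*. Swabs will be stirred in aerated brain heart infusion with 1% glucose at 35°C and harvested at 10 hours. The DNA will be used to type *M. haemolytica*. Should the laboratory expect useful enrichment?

**Model answer.** A mixed population is being sampled once, which can make its slower members seem unable to grow. That error requires the organism of interest to be still on its way up at sampling. It would affect *H. somni*, which can grow here despite its fastidious reputation, but peaks near 14 hours, after total growth has stopped. Its harvest needs setting from its own curve in known-positive swabs.

The organism being typed, however, is *M. haemolytica*, which plateaus at about 8 hours in these conditions. By 10 hours it has had the time it needs. The laboratory should expect useful enrichment and harvest as planned.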